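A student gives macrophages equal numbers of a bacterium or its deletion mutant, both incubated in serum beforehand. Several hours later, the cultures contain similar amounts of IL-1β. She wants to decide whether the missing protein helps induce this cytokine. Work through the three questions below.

1. What would most people conclude first?

They would call the protein irrelevant. Yet macrophages may swallow more mutant, concealing weaker stimulation per bacterium.

2. What should she measure?

She needs intracellular counts and IL-1β for each strain, with and without serum opsonization.

3. Would extra ingested mutant prove concealment?

No. External bacteria can also provoke release, and opsonization can suppress it. She must show that an uptake block, verified in both strains, lowers release, or that the mutant induces less at matched intracellular loads.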